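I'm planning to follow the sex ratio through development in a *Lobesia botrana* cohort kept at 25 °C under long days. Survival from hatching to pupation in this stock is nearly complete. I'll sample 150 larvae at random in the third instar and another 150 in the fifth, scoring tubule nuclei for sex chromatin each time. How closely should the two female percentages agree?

Most people would worry about one sex dying between samples, but your near-complete survival leaves little room for that.

The weaker assumption is that a test performs equally well at two ages. When the structure being scored itself changes over time, a constant population can seem to change with it.

Your structure is the W chromatin body, and in this species it fails to keep pace with the growing nucleus. Expect the second percentage to be lower, by an unpredictable amount, as though females were vanishing.

They will still be there. The body is easily seen in third instars, but tiny or absent in highly polyploid fifth-instar nuclei, so a late negative isn't necessarily male however good the slide. Keep the stain for the first sample, alongside independently sexed third instars. For the second, identify ovaries or testes while each larva is open, or rear those larvae on and sex the pupae.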